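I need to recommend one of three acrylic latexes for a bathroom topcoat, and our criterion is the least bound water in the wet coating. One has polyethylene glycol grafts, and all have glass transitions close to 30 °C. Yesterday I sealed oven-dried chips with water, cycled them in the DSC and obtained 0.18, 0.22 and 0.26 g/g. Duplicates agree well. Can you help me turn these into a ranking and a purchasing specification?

Hold the ranking until you have measured films that have been immersed for a week. Chips wetted in the pan probably absorb too little during cycling, leaving bound water up to about 50% short. The shortfall varies with formulation and could exceed the gaps between your candidates. Your apparent winner may simply absorb most slowly, and duplicates would share that bias.

1. Prepare all three at the same thickness with the same annealing, and weigh them dry.
2. Leave them in excess deionized water for seven days, tracking companion pieces on a balance daily. The grafted film may still be gaining beyond ten days, in which case compare all three at one declared time.
3. Seal the soaked chips, condition them by heating, cooling and heating (−60 to 60 °C, 5 °C/min), and quantify the next cooling.
4. Rank by (wet mass − dry mass − free water)/dry mass. Free water is the heat of the exotherm near −20 °C divided by the crystallization enthalpy.

Write immersion time, thickness and enthalpy into the specification. Faster preparations are unproven, so check any against week-soaked chips.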